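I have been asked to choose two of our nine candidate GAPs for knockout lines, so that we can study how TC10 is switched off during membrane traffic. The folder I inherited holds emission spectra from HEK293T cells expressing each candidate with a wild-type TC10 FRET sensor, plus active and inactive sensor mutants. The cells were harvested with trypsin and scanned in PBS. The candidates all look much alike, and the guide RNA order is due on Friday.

The trypsin harvest is what stops me. Overexpressed TC10 sensor is almost fully active in attached HEK293T cells, but trypsinization takes it to baseline without any added GAP. If that happened here, ranking these spectra would commit months of knockout work on the strength of noise. Harvesting every sample alike would simply have put them all on the same floor.

First I will compute R, the blank-corrected emission at 527 nm over that at 475 nm, and place sensor alone on the scale (R − R_inactive)/(R_active − R_inactive). If it lands near zero, I cannot exclude any candidate, and the order must wait.

I would then repeat the assay in three independent transfections, reading the cells from below while they are still attached to coated wells. I want sensor alone near one and a clear drop with p50RhoGAP before choosing among candidates that reproducibly lower R. Even those may act indirectly. I will keep the old harvest protocol for finding GEFs, where a low starting signal helps.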